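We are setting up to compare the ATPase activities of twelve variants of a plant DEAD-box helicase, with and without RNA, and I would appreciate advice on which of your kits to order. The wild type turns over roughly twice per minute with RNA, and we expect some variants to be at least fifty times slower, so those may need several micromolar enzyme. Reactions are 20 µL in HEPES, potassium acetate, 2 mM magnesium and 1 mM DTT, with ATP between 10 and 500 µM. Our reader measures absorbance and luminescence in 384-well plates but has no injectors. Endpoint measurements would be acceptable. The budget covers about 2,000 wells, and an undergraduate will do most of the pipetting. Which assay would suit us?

Order a luminescent ADP detection kit, such as ADP-Glo, in the version rated to 1 mM ATP. It can detect the roughly 1 µM ADP you'll make at your lowest ATP concentration, tolerates your buffer and gives a stable glow, so you won't need injectors.

Transfer 5 µL of each reaction to a white plate, add 5 µL of ATP depletion reagent and wait 40 minutes. Add 10 µL of detection reagent and read 30 to 60 minutes later. Order for 2,000 wells at this scale, since assaying the whole reaction uses four times the reagent.

Aim for about 10% conversion. At 100 µM ATP, start with 100 nM wild type for 45 minutes and 2 µM slow variants for two hours, checking linearity with a time course. Keep enzyme well below ATP, extending the incubation at the lowest concentrations.

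Use ultrapure ATP, and include ATP/ADP standards at each ATP concentration, plus blanks without enzyme. At micromolar enzyme, contaminating ATPases can mimic a slow variant, so include an identically purified DEAD to DQAD mutant. Any ADP carried through purification would also read as product, so run each preparation without ATP and subtract any signal above buffer alone. Have your student practice on the standards with a multichannel pipette.

Malachite green is cheaper and better value if most work will be above about 100 µM ATP, but it is marginal at 10 µM. An NADH-coupled assay suits continuous measurements on the faster variants.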